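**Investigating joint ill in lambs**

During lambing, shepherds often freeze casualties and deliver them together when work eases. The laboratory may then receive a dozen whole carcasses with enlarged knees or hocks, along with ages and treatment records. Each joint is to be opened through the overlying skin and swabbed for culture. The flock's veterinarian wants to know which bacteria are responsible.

The result depends heavily on skin preparation. Brief searing looks thorough, but organisms sheltered by fleece and folds can survive and follow the knife inside. Freezing may ease their entry into the skin, and thawing lets them multiply. Alcohol should therefore precede the flame.

1. Choose untreated lambs and thaw them under refrigeration. Leave the chest and abdomen closed until swabbing is finished.
2. Identify the two worst joints and, if possible, an apparently healthy opposite joint. Sample this control first.
3. Clear away dirt and **treat the skin with 70% alcohol**.
4. Allow it to evaporate fully, including from the wool, and remove the bottle and wipes from the area.
5. Apply a Bunsen flame for 2–4 seconds.
6. Enter with a new sterile blade and rub a swab on the synovial membrane, avoiding the cut margins.
7. Dispatch the swab in Amies medium that day, then expose the whole joint and describe its lesions.

In piglets, adding alcohol can be expected to remove about half of mixed cultures, leaving perhaps a quarter to a third of samples mixed. That estimate is tentative and may not transfer to lambs. Check it from the first batch by dividing mixed cultures by joints sampled, separately for affected joints, controls and each joint type. Fetlocks and toes are likely to be worst.

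Because contamination persists, compare each organism's frequency in diseased and control joints. Similar frequencies say little about cause, whereas a clear excess in diseased joints is persuasive. The best evidence is moderate or profuse pure growth of a recognized pathogen alongside lesions. Controls can themselves be infected, so use histology for doubtful cases. If mixed growth remains common, consider aspirating from sedated or newly euthanized lambs.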